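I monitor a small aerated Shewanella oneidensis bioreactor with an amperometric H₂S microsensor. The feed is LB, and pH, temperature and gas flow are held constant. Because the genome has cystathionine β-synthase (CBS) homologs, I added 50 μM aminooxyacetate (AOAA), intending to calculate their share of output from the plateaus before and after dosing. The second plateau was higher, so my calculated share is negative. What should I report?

**Accepted answer:** A sensor plateau reflects the balance between sulfide formation and removal, including removal by the cells themselves. Your subtraction assumes that AOAA affects only formation.

Check those homologs against their annotations. In this organism, the apparent CBS enzymes are cysteine synthases, including CysK, which consumes sulfide even in LB. AOAA attacks their pyridoxal phosphate cofactor. With the γ-lyase MdeA still supplying sulfide, an upward shift is the expected response.

First add AOAA to a sulfide standard in sterile medium to exclude a sensor artifact. Next, run AOAA and vehicle additions in separate cultures, normalize to biomass and verify samples by methylene blue. Repeat with a cysK deletion and its complemented strain. If CysK is the target, the deletion should start higher and respond only weakly, while complementation should restore the original behavior. Try several doses, since more AOAA may inhibit MdeA too.

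Report an increase in net H₂S, consistent with reduced consumption. Keep the mechanism provisional, as CysK inhibition has been inferred from deletion behavior rather than measured directly.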